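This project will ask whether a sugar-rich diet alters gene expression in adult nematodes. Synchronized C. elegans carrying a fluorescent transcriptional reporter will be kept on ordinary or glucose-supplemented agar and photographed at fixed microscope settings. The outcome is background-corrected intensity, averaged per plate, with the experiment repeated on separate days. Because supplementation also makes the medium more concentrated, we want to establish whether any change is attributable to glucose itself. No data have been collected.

Conditions. Every run will include water (W), D-glucose (D), L-glucose (L) and sorbitol (S), with solutes matched by molarity. Sorbitol will be the osmotic reference, while L-glucose will test the need for metabolism. Despite its physical match to D-glucose, L-glucose cannot fill both roles. It has the same chemical reactivity and may evoke the response under investigation, so subtracting it alone could erase a true effect.

Exposure. Each 10 mL plate will receive 400 µL of water or 1 M solute, giving roughly 40 mM, and will dry for one day before bacteria are added. Treatment will begin at L4 and last 24 hours to limit effects on development.

Estimation. We will model plate means by condition, with day as a blocking factor. Under an assumption of additivity, the total D − W will be divided into an osmotic term (S − W), a nonosmotic term common to the glucoses (L − S) and a D-specific term (D − L). We will give 95% confidence intervals for these and for D − S.

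Decision rules. Comparable shifts with all three solutes will be reported as probably osmotic. Shifts with both glucoses but not sorbitol will support a metabolism-independent glucose effect, only if each glucose differs from sorbitol in a direct comparison. A shift with D-glucose alone will point to metabolism or stereospecific recognition. If the sorbitol plates are lost and both glucoses act, we will record the cause as undetermined and repeat the run.

Robustness. The full design, including sorbitol, will be repeated on killed bacteria, because a living lawn can metabolize sorbitol and D-glucose. An equivocal sorbitol result will trigger testing of a chemically unrelated osmolyte.

Limits. We assume that equimolar sorbitol imposes a similar osmotic burden. Evidence for L-glucose activity is limited and varies by phenotype, so our conclusions will apply only to this reporter. These comparisons will not establish glycation or any other mechanism.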